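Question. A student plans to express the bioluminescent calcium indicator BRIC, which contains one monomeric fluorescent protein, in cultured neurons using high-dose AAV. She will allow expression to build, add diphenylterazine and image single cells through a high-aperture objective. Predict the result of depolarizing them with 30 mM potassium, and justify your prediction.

Model answer. Letting a reporter accumulate can be counterproductive if its molecules bind one another, because more protein may then mean less working protein. Orange CaMBI 110 behaves this way. After high-dose AAV it can be extensively punctate by day 5, leaving fluorescent cells with little bioluminescence and no response, so it is best recorded on day 4. Its two dimeric fluorescent domains possibly link the molecules together.

That failure requires an indicator that aggregates. BRIC lacks those pairing domains and, more decisively, stays diffuse under conditions in which Orange CaMBI 110 forms puncta.

The student can follow her plan unchanged. Potassium will open voltage-gated calcium channels, and the neurons should brighten above their unstimulated baseline as calcium enters.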